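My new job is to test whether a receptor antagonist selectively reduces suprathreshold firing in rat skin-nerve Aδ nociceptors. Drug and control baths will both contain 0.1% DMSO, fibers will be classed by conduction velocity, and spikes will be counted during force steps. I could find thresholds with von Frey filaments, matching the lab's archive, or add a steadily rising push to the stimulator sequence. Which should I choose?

Solvent effects come to mind first, but the DMSO is the same in both baths.

The word "selectively" commits me to demonstrating that something stays put. An instrument that rounds heavily is poor at that, since it returns the same answer over a wide range of true values. For me, that range is the whole gap between adjacent filaments, often around twofold. The antagonist might raise thresholds within it, cutting spike counts as a result, and I'd see equal medians with less firing. That would look exactly like the hypothesis confirmed, while leaving it untested.

So I'll add the rising push, accepting that the case for its greater sensitivity is still indirect. I'll begin with a feedback-controlled ramp at 10 mN per second up to 100 mN, tune it in pilots, and use identical settings and tip in both groups. The force at the first spike is my threshold. These values can't be pooled with the archive, because contact area and loading rate differ. Before claiming selectivity, I'll require a confidence interval that excludes a meaningful threshold rise, and check that the fraction of fibers answering the weakest steps holds up.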